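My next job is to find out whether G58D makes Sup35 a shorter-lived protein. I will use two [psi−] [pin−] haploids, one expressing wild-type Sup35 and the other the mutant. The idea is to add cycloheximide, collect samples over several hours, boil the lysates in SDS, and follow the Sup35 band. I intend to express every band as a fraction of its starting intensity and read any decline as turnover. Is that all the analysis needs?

Sup35, G58D and cycloheximide together remind me of a trap in disassembly experiments. In cells carrying Weak or Sc37 [PSI+], the soluble pool falls during a chase even while the total holds, probably because aggregates continue to capture monomer. G58D at 1:1 with wild type removes that fall. There, a steady soluble band can be an effect, and I would have to judge it against the declining wild-type band.

My strains are prion-free, though. There are no prion aggregates to take up or give back Sup35, and boiled samples report total protein anyway. Whatever explains the soluble decline in prion strains, it has no bearing on this measurement. An ordinary turnover analysis is right.

1. I will grow both strains to mid-log phase in the same medium, with three independent cultures of each.
2. I will add cycloheximide, take the zero sample immediately, and collect equal culture volumes at regular intervals.
3. I will lyse all samples identically, with protease inhibitors, and boil them in SDS sample buffer.
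4. I will blot within the linear range of detection and check recovery and loading, so that a lost pellet cannot pass for degradation.
5. I will divide each Sup35 signal by its own culture's zero value to get the fraction remaining.
6. If the decay is roughly exponential, I will plot the natural logarithm of that fraction against time, take the negative slope as k, and calculate half-life = ln 2 / k. If the band barely fades, I will report that the half-life is longer than the chase.
7. I will compare the decay rates of the two proteins across the replicate cultures.

A guanidine arm would add nothing to this question. I will run the chase as planned and call G58D shorter-lived if its band reproducibly fades faster.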